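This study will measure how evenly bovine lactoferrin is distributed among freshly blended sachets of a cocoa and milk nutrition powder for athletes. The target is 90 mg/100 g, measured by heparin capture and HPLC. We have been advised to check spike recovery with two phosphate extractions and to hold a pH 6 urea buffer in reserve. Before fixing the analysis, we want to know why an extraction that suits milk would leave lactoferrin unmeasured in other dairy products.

**Rationale.** The cause is unsettled. Food components may trap lactoferrin or hinder its binding to heparin, with the additives loosening those associations. Alternatively, one extraction may simply be incomplete, so that a second plain round suffices. The procedure below works in either case.

A single pH 8 phosphate extraction performs well in milk and yogurt, yet leaves about half the added lactoferrin unmeasured in some partially hydrolysed formulas. External standards do not compensate. The additive buffer largely prevents the loss, and its gains are greatest in hydrolysed formula and cocoa nutrition powder, so we will be prepared to need it. Because findings vary among laboratories, recovery from our own blend will govern the choice.

**Selecting the extraction.** We will analyse three portions as supplied and three with a further 90 mg/100 g, all extracted twice with warm 200 mM phosphate at pH 8. Percentage recovery is the increase in mean measured content, divided by 90 and multiplied by 100.

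**Reserve procedure.**

1. Prepare 200 mM disodium hydrogen phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20. Set the pH to 6.0 with phosphoric acid.
2. Vortex 1 g of powder in 11.5 mL at 40°C, then shake for 60 minutes.
3. Spin for 20 minutes at 8000g and 4°C. Draw off the supernatant, avoiding fat.
4. As the target is below 100 mg/100 g, repeat with 11 mL. Pool and dilute to 25 mL.
5. Apply 5 mL to an equilibrated 1 mL heparin column and wash with 10 mL of 200 mM phosphate, pH 8.
6. Elute with 5 mL of 50 mM phosphate containing 1 M NaCl, pH 8, and measure by C4 HPLC at 280 nm.

**Decision rule.** We will calculate the mean and between-sachet variation from plain double extractions if recovery is 90–110%. If it is below 90%, every sachet will go through the reserve procedure.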